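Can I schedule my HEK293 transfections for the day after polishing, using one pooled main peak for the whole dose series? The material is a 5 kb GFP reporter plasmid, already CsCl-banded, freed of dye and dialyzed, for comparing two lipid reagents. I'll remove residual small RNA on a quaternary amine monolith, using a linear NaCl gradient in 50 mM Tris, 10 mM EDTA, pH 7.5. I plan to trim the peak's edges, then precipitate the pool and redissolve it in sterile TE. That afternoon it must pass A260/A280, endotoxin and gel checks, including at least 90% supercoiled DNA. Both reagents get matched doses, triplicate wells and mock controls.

A quaternary amine monolith separates nucleic acids largely through their charge, with channels wide enough for plasmids to pass without much shear. Small RNA generally elutes before plasmid in a salt gradient. A 5 kb construct in Tris, EDTA and NaCl at pH 7.5 is just the sort of material this method was designed for, and your earlier steps don't change that. Residual cesium chloride could interfere with binding, and intercalated dye could alter the DNA's behavior, but you have already removed both.

Plasmid forms can elute at slightly different positions, so trimming the peak may shift the proportion of supercoiled DNA. That would matter if different fractions supplied different doses or reagents. With one pool, every well receives the same mixture, and your 90% requirement applies to the final material, after any nicking during handling.

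The eluate will contain enough salt and EDTA to affect lipid complex formation, but it never reaches the cells in that form. Precipitation with its usual ethanol wash removes most of both, and TE is a routine solvent for transfection DNA. A plasmid this small should redissolve in time for the afternoon measurements and remain stable overnight. Endotoxin can accompany DNA through anion exchange, but you are testing for that directly, at the right stage. Removing the RNA also makes A260 a more faithful measure of the plasmid dose.

As for the comparison itself, matched doses from a common stock keep DNA quality from favoring one reagent through unequal inputs. Triplicates show well-to-well scatter, and the mocks give you a baseline for fluorescence and cell health. The remaining scheduling risk is an ordinary failed prep, which your checks would reveal before you used any lipid, at the cost of reseeding some cells.

Yes, schedule the transfections for the next day and use the single pooled peak for the whole series, as you have planned.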